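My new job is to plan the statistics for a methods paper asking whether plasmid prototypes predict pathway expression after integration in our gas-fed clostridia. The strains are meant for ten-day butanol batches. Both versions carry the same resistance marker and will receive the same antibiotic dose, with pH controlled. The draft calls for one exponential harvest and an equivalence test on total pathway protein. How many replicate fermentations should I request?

A referee would first ask about antibiotic stress, but both strains get identical exposure. Before calculating power, though, I notice that our claim covers a whole run while our data would cover one early moment. Two curves can coincide there and separate later. More replicates would only narrow the interval around the place where they happen to meet.

Exponential samples are especially seductive because they vary so little. I could get a convincing equivalence result from them, and we'd tell readers that the prototype predicts the integrant without having looked at the stage where it may fail to.

Plasmid and integrated versions can begin level and be roughly twofold apart in stationary phase, with plasmid expression dropping even though selection continues. The evidence for this is narrow, and I can't name a cause. Even so, excluding late changes as noise could remove exactly the difference that matters for production.

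So the replicate number has to come from variation in early stationary phase. I'll request a pilot with density, pH and product curves to locate each plateau. Then I'll start with three fermentations per strain, harvested as growth stops, with gas flowing and before density declines, and use their scatter to size the equivalence test. If there's money for two time points, I'll add early exponential samples from the same vessels and analyse retention, late abundance divided by early. If there's money for one, the early stationary sample becomes our primary endpoint.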